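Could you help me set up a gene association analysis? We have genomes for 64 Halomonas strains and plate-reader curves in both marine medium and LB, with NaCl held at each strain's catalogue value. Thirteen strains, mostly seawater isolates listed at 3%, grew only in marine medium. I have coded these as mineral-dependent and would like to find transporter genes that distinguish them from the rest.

Retest the phenotype first, because most of those thirteen labels may be wrong. A Halomonas strain often needs more NaCl in LB than in marine medium. Holding NaCl constant therefore does not isolate the effect of minerals, and your associations could simply track salt preference.

1. Prepare LB with 10 g tryptone, 5 g yeast extract and 80 g total NaCl per litre. Expect this alone to recover around three in four low-salt failures. Run a 20 g/L version too, since some strains prefer less.
2. Preculture in each test medium, with marine medium as the viability control. Give frozen stocks 14 days, and verify positives by another passage.
3. Recode any strain with confirmed growth as able to use LB, noting the concentration.
4. Label strains failing at catalogue, 2% and 8% NaCl as unexplained. Reserve "mineral-dependent" for those restored by adding a particular mineral.

Then decide whether enough cases remain for an association analysis. If only a few do, direct supplementation experiments will tell you more than a transporter search.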